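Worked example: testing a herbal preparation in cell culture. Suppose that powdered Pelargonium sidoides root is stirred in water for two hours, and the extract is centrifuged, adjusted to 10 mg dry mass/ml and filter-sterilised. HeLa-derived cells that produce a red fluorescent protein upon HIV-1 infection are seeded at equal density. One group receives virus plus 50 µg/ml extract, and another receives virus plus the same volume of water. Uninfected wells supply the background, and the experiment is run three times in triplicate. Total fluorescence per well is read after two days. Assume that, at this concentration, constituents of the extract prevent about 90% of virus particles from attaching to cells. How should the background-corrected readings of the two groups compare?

The reporter switches on only after a virus has attached, entered and begun expressing its genes. Total red fluorescence above background therefore tracks the number of infected cells, provided that the virus dose does not saturate the culture. Two days allows the protein to accumulate but leaves limited time for further rounds of infection. If only a tenth as many particles attach, roughly a tenth as many cells should become infected.

A crude extract could also lower fluorescence by harming the cells, so we should ask how much that could alter the prediction. The treatment is a 200-fold dilution of a clarified aqueous extract, with no organic solvent, and the control receives the same volume of water. Nothing here suggests extensive cell death. Even losing a fifth of the cells would only move the signal from about 10% to about 8% of the control. Toxicity would have to be severe to rival the attachment block, which is given in this example and produces a large fall on its own.

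The extract-treated wells should therefore give roughly 10% of the background-corrected fluorescence of the water-treated wells, a reduction of about tenfold. For illustration, with a background of 100 units and a control reading of 1,100, the treated wells would read about 200, giving corrected values of 1,000 and 100.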